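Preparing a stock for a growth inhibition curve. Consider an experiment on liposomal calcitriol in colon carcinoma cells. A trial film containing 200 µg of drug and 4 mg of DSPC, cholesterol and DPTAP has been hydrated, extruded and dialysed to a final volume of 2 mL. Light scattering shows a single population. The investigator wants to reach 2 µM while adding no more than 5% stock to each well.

This design requires a stock of at least 40 µM. The expected concentration follows from the relation:

Stock (µM) = 2.4 × calcitriol input (µg) × fraction retained / final volume (mL).

Complete incorporation would give 240 µM. However, bilayers of saturated DSPC and cholesterol keep only about 2% of the drug through extrusion and dialysis, whether cationic or anionic. The resulting stock, near 5 µM, supports a top dose of only about 0.25 µM.

The remedy is to substitute unsaturated DOPC for DSPC. Retention of around 60% yields roughly 145 µM, so the top dose occupies about 1.4% of the well. Size, polydispersity and zeta potential change little and therefore cannot verify the improvement.

Because these estimates derive from one laboratory and may vary with cholesterol content, drug-to-lipid ratio or purification, every batch needs an assay. Measure drug and lipid by reversed-phase chromatography before extrusion and after dialysis, correcting for volume. Low drug recovery alongside good lipid recovery indicates poor loading. Construct the curve from measured concentrations, with lipid-matched empty controls.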